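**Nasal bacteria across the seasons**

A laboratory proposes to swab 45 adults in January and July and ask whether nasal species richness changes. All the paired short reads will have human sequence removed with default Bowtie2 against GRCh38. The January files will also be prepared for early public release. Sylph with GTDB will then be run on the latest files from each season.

Put both seasons through exactly the same host filtering before comparing them. A strict second pass on such reads costs a sample about two-thirds of its detected species, so treating January alone could manufacture a summer rise. Stable overall composition and negligible viral loss in simulations both coexist with this drop.

The release copies should still receive that pass: Bowtie2 `--very-sensitive-local`, unpaired mates, the T2T-CHM13 reference, and removal of any pair in which either mate aligns.

To select the version for analysis, refilter 5 to 10 default-cleaned samples and profile each both ways with Sylph unchanged. Where richness falls, first try aligning the excluded reads to T2T-CHM13 and a few of the species that dropped out, since it is unproven whether these are real bacteria or miscalled human sequence. Give preference to default cleaning only when the reads align better to the bacteria and range across their genomes.

Use the selected version for January and July alike, and attach its settings and reference to each reported count.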